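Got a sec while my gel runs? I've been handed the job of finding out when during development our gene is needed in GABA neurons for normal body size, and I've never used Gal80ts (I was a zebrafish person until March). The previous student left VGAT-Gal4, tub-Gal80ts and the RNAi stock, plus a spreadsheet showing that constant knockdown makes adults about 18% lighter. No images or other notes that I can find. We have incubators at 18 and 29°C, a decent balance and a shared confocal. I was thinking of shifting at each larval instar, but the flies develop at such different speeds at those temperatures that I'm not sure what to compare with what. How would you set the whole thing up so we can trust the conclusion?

Shift by developmental stage, and compare knockdowns only with controls given the identical temperature schedule, since temperature itself changes body size. Gal80ts keeps RNAi off at 18°C and allows it at 29°C.

1. Repeat the 18% result and check the driver with UAS-GFP, staining larvae for GABA and Ilp2, while building a stock carrying both VGAT-Gal4 and tub-Gal80ts. VGAT-Gal4 can label the growth-regulating insulin-producing cells, so you could be timing their requirement instead. If yours does, test the RNAi with Ilp2-Gal4, and subtract them from VGAT-Gal4 with Ilp2-LexA and LexAop-Gal80, confirming GFP loss. Rescue implicates them. Otherwise, write "VGAT-Gal4-expressing cells" until you've tested the GABA-positive subset.
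2. Cross the VGAT-Gal4, tub-Gal80ts stock to the RNAi line and to a background-matched control hairpin. Include RNAi without driver too.
3. Run constant 18°C and 29°C first. You need little or no effect at 18°C and a clear one at 29°C.
4. Collect eggs for four hours and transfer 30 hatchlings per vial, with at least five vials per group across independent crosses.
5. Shift separate groups up or down at hatching, each moult and pupariation. Development takes roughly twice as long at 18°C, so stage by mouth hooks and spiracles.
6. Weigh age-matched adults in tens, sexes separately, treating vials as replicates. Record pupariation time and pupal size too, and test for a genotype by schedule interaction.

The latest upshift and earliest downshift that give the phenotype bracket your window, which you can confirm with a single warm pulse. Expect blurry edges, because knockdown takes roughly a day to develop and often longer to fade. Keep experimental vials off the warm bench while staging.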